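Whatever we apply to a living system in order to measure it may also act on it. Take the slow calcium indicators used to watch neurons fire. Strongly expressed in the mouse dentate gyrus, they make those neurons more excitable, possibly by buffering calcium, and can cause seizures weeks later.

Or take heart cells paced electrically so that their beats can be compared. Pacing can conceal genetic differences in beat length, probably by cutting short the interval in which voltage differences develop. The mechanisms are unrelated, but both procedures alter the quantity of interest.

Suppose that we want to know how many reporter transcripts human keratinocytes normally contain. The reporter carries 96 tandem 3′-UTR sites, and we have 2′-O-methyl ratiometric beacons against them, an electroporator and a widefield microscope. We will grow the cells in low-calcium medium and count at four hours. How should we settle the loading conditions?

Our beacon sits on the RNA as the indicator sits inside the neuron, and like pacing it is imposed on every sample. Choosing by image quality could give us an excessive count that we would call normal. In keratinocytes, at four hours, this is something to check rather than assume.

The reason to suspect an increase is that these beacons raise mRNA and protein in fibrosarcoma cells by 24 hours at 1.6 µM upward, probably by stabilising the message. There, 0.4–0.8 µM suffices for detection, but lines vary. So titrate from 0.05 to 5 µM, scoring the fraction of coding-region FISH spots detected. Independently, measure mRNA and protein at four and 24 hours against probe-free electroporated cells. Choose the lowest plateau dose that leaves both unchanged.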